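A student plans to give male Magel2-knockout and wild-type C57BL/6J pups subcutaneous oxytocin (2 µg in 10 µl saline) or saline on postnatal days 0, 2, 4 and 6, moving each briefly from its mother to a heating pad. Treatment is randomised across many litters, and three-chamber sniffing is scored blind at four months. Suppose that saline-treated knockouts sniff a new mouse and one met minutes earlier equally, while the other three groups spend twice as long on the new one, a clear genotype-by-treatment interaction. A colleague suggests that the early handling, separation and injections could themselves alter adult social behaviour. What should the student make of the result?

The student should conclude that, under this protocol, male Magel2 knockouts have a deficit in short-term social recognition, and that oxytocin in the first week prevents it well into adulthood.

The colleague is right that early experience can affect adult behaviour. To explain this result, however, the handling would have to differ between the groups being compared. Every pup leaves its mother, lies on the heating pad and receives four injections of the same volume on the same days. Saline-treated and oxytocin-treated knockouts differ only in what the syringe contains. Randomising across many litters guards against differences in maternal care, and blind scoring guards against the observer's expectations.

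Could the procedure have disrupted social memory in general? The saline-treated wild types went through all of it and still spend twice as long with the new mouse, so it plainly leaves recognition working. Nor has it masked the knockout deficit, since that deficit is visible. Brief, warm separations are also much milder than the hours of daily separation normally used to model early adversity.

It remains conceivable that knockouts are unusually sensitive to handling. Even then, the genotypes would differ after identical experience, and oxytocin would still have prevented the impairment. An unhandled group would address that separate question, but neither comparison here depends on it.

The interaction is the key evidence. Oxytocin brings knockouts from no preference to the wild-type preference of about two to one, while leaving wild types unchanged on this measure. Because oxytocin is cleared quickly and testing comes almost four months after the last dose, the benefit points to a lasting effect on development. The student can report that neonatal oxytocin rescues adult social novelty preference in these males.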